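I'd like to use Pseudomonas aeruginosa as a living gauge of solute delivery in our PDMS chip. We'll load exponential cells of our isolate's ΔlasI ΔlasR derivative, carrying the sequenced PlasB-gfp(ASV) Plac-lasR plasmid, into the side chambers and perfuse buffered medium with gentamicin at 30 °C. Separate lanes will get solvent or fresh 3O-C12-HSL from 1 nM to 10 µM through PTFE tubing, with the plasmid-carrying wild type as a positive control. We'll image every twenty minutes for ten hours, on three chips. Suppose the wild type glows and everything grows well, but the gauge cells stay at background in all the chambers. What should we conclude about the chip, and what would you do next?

That result would not yet tell you that the chip fails to deliver solute. The wild type makes its own signal inside the chamber and has chromosomal LasR, so its glow tests neither your added compound nor the plasmid's ability to supply the receptor. It does show that oxygen, temperature and gentamicin permit detectable fluorescence despite the unstable GFP.

PDMS absorbs hydrophobic molecules, and 3O-C12-HSL could be lost into the walls. I would expect that mainly to delay the response and shift it towards higher doses, though. Complete darkness after ten hours of perfusion at 10 µM would require very severe depletion. Fresh compound, buffered medium and PTFE make hydrolysis or tubing losses weak explanations, and good growth suggests that nutrients, at least, arrive.

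The perfusion also keeps cells well fed and washes away their other secreted signals. That matters because lasB responds to growth state and Rhl signalling as well as LasR, and added signal may not switch it on in rapidly growing cells. Your isolate could also express too little LasR from Plac, which sequencing would not reveal, while the wild type reinforces its own circuit through feedback. Reports on such cassettes are mixed, with some labs finding that they work well. A flat result across four orders of magnitude makes me suspect an unresponsive gauge more than failed delivery, although I cannot say which biological cause is responsible.

Leave the chip unchanged for now and run the same dose series on the gauge strain in glass tubes, using the same stock, medium and temperature, and following fluorescence per cell density from exponential into stationary phase. Include tubes given filtered outflow from the 10 µM lane, diluted into fresh medium alongside equally diluted inflow. If fresh compound gives no response, or only a late one, the gauge or stock is at fault and the chip remains untested. If inflow works and outflow does not, the device is removing this molecule. If both work promptly, the problem lies in side-chamber exchange or the cells' state there.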